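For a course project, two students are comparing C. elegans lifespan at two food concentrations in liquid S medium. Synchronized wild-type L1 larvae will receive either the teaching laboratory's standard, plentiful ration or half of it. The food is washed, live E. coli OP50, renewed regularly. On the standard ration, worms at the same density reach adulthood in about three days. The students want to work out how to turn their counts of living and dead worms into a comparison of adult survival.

The bacteria are alive, which makes halving a plentiful ration a modest change for the larvae. Dauer arrest after such a small cut is a concern with heat-killed food, where heating probably destroys nutrients and leaves little surplus. This food is never heated, and live cells generally support development through much larger dilutions. The students can start both rations at L1 as planned.

The analysis follows from how the counts arise. At each visit, some number n of worms are at risk, and d of them are found dead. The estimated chance of surviving that interval is 1 − d/n. Living to a given age requires surviving every interval before it, so survival S(t) is the product of those terms through time t. This is the Kaplan-Meier estimate.

1. Assign larvae at random to replicate cultures at each ration, keeping temperature, volume and worm density equal.
2. Renew the food on the same schedule in both groups so that the concentration difference persists.
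3. Note when each group reaches adulthood, as in any lifespan assay, and call that day zero.
4. Keep offspring out of the counts, using the same procedure for both groups.
5. Score every two days, without knowing the ration if possible. Count a worm as dead when it fails to respond to gentle stimulation.
6. Censor lost or accidentally injured worms at their last valid observation. They contribute to n until then, but never to d.
7. Calculate S(t) for each ration, and read the median as the first time it reaches 0.5 or less.
8. Compare the curves with a log-rank test, and repeat with independent cultures, since worms sharing a vessel also share its conditions.

The result describes how halving live food from the first larval stage affects adult survival.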